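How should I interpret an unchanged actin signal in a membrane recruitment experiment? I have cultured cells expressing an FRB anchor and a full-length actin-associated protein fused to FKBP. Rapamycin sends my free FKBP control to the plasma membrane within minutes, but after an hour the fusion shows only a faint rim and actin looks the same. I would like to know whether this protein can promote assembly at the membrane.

Most people would incubate longer, but day-long rapamycin is toxic. Your protein is probably retained by actin, so release it before judging its activity.

Apply 1 µM rapamycin plus 500 nM latrunculin A for roughly 15–20 minutes, watching every minute. Once actin foci appear and the fusion reaches the membrane, rinse three times within three minutes with warm, latrunculin-free medium containing 1 µM rapamycin. Film regrowth immediately, comparing edge actin against the same treatment without rapamycin.

These conditions come from just one formin, so adjust them using those two visual cues.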